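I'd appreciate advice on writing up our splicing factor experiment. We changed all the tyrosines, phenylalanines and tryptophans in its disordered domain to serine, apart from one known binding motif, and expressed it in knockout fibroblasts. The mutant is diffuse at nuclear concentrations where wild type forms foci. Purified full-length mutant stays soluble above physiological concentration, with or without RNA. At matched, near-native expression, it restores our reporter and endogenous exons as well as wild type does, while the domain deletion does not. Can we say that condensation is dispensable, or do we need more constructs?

You can go ahead with the constructs you have. Wholesale aromatic replacement causes trouble when the mutant loses activity, because some of the removed residues may have had a job besides condensation. In TDP43, for instance, tryptophans outside the conserved helix support splicing, so the aromatic types must be separated to interpret a defect.

Your mutant rescues as well as wild type. There is no defect to assign, and splitting the substitutions by residue type would not change your conclusion. One noncondensing variant that works is sufficient to argue against a requirement.

Present the foci against nuclear concentration, followed by the purified protein with and without RNA. Then plot reporter activity against protein abundance for wild type, mutant and domain deletion, with replicate variation shown. The deletion establishes that your assay can detect a loss. Finish with the endogenous exons.

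State that detectable condensation is not required for these splicing events in these fibroblasts. Add that the experiments leave open submicroscopic assemblies, small changes in efficiency, and functions in other cell types.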